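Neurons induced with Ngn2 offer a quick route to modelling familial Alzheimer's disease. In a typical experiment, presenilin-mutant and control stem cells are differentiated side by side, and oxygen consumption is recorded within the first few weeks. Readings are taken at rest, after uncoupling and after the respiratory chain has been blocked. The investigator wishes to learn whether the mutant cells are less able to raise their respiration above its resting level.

The answer can depend on what the neurons were fed beforehand. Routine maintenance medium is rich in antioxidants and can conceal a loss of spare capacity, leaving mutants level with controls or even slightly ahead.

The primary cultures of every genotype should therefore receive 2% B-27 minus antioxidants from day 5 onward, with fresh medium at three-day intervals. The phenotype also needs time. It may be visible by day 12 when miR-9/9* and miR-124 accompany Ngn2, yet remain undetectable until day 20 when Ngn2 acts alone. Assay at both ages before accepting a negative result.

Express spare capacity as maximal divided by basal respiration, after removing non-mitochondrial oxygen consumption from each. Provided that survival and maturation are comparable, a lower ratio indicates that the mutant is vulnerable when given less antioxidant protection.

This approach rests on few cell lines, and not all laboratories see the effect. Antioxidant buffering is its likely explanation but remains unproven. Investigators should include companion cultures in complete B-27 and estimate the effect in their own lines.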